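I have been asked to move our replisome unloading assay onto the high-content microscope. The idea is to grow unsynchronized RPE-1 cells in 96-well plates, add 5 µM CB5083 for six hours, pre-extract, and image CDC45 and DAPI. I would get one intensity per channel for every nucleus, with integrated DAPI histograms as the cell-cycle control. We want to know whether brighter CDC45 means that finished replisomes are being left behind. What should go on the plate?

Integrated DAPI is still just a DNA profile, whichever instrument records it. At this dose and time it will look normal even though synthesis is down and S phase is severely delayed. Some of my bright nuclei will probably contain stalled forks, so I need wells that show movement.

I'll give those wells 10 µM EdU for 25 minutes, wash, and only then add drug or DMSO. I'll fix at zero, six and about eight hours, using one plate per time. For EdU-positive nuclei, leaving out the small daughters of cells that have divided, I'll compute (mean integrated DAPI − G1 peak)/(G2 peak − G1 peak). The comparison that matters is the gain over time zero. I expect the controls to finish while treated nuclei sit in early to mid S.

Separate wells will get EdU for the last 20 minutes and a phospho-histone H3 stain, without pre-extraction so that I keep the mitotic cells. Both readouts should drop.

I'll book three plates, present CDC45 beside the distance advanced, and avoid scoring the signal in lagging nuclei as purely failed unloading.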